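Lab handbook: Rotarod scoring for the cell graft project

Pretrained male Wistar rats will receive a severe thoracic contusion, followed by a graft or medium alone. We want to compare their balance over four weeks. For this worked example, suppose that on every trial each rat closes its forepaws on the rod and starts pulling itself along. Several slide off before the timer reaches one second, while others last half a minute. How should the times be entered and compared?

1. Note that every rat grasped. Zeros become ambiguous after this injury when some animals never take hold, and so might be either unwilling or unable. Here, all of them try.
2. Enter immediate falls as 0 s. A failed effort is a valid measurement of performance.
3. Keep every animal in its group. Removing the quickest fallers would make recovery look better than it is.
4. Compare ordinary latencies across groups and weeks. With no non-attempts to separate out, the usual analysis answers the question, so use it.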